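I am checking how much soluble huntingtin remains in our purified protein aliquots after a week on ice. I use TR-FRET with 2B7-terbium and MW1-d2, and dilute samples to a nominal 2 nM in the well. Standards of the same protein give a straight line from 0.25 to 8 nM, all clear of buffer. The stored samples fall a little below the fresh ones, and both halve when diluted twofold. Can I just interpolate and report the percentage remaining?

Yes, go ahead. Low nanomolar samples cause trouble when TR-FRET is used to measure recombinant huntingtin aggregates with MW8 on both sides. That assay only starts to respond at around 40 nM monomer equivalents, so it is normally set up at several hundred nanomolar. You are measuring soluble protein with a different pair, and the aggregate limit does not carry over. Your standards show that 2 nM is comfortably measurable, and the halving on dilution argues against antigen excess.

Calculate the 665/615 nm ratio for each well and subtract the mean buffer ratio. Treat the standards the same way, read each sample off their line, and multiply by its dilution factor. The percentage remaining is 100 times the stored concentration divided by the fresh concentration. Use separate aliquots as replicates and give their spread, because a small decrease may be within ordinary handling variation.

There is no reason to add more protein or change platforms. Doing the former could push your samples beyond your highest standard.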